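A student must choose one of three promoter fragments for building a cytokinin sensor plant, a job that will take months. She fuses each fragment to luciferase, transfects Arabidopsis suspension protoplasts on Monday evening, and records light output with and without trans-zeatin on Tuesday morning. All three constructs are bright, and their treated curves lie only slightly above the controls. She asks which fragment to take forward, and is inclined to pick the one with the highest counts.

Question 1. Can these readings identify the best fragment?

They cannot do so reliably. A sensor needs inducibility, and luciferase made overnight without hormone has probably hidden most of it. Fold induction is 1 + S/B, where S is induced signal and B is background. A large B makes good and poor fragments look alike, even after division by baseline.

Question 2. What should she do before choosing?

She should repeat the transfection in the morning. Six hours after washing, she should add 200 µM D-luciferin to at least four wells per condition and record an hour of baseline. She should then add 1 µM trans-zeatin or mock, read for up to 10 hours, and rank fragments using both the ratio and the difference of treated and mock curve areas.

Question 3. How can she check the explanation?

Induction of an endogenous target, measured by qPCR in overnight cells, would point to a masked reporter. Since the recommended timing comes from one culture, she should also compare 4, 6 and 8 hours with overnight, judging separation against replicate noise.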